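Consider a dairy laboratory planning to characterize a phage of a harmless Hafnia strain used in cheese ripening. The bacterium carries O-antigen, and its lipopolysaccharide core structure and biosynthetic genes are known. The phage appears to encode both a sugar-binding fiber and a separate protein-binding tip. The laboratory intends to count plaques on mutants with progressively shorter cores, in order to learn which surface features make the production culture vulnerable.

Any cut below the O-antigen attachment point removes both core sugars and O-antigen. A mutant that stays sensitive therefore cannot prove those sugars dispensable in the production strain. In Salmonella Typhimurium, phage Gifsy-1 requires a branch sugar on smooth cells but plaques almost normally on truncations, where it can reach the porin OmpC. For a Hafnia phage, such a switch is a risk to be tested as follows.

First, look for a core side branch that can be removed while leaving O-antigen attached. This is the most informative mutant. Delete the corresponding transferase gene in the smooth parent, verify O-antigen by silver staining, and complement. Choose the gene from the strain's own core, since the Typhimurium choice, waaB, may not carry over. Main-chain sugars cannot be tested this way. If no branch is suitable, continue with the other steps.

Second, remove O-antigen synthesis genes to obtain a complete-core rough control, and judge the truncations against it.

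Third, plate on every strain and measure adsorption regardless of plaquing. The Salmonella assay mixes 200 µL of cells at 10^9 CFU/mL with 200 µL of phage at 10^7 PFU/mL for 20 minutes at 37°C, a temperature that may need adjusting for another host. Centrifuge for 2 minutes at 12,000 rpm and 4°C. The fraction adsorbed is one minus the ratio of the supernatant titre to that of a cell-free control. A partial reduction indicates a contribution and cannot establish a strict requirement.

Fourth, knock out candidate protein receptors in both smooth and rough backgrounds.

Resistance of the rough control points to O-antigen as the receptor. Resistance of the branch mutant, with sensitive truncations, means that mapping must proceed in smooth cells. Where all strains plaque but truncations bind poorly, examine other core sugars by lipopolysaccharide competition on smooth cells. Where plaquing and binding are both normal, test proteins in the wild type and report main-chain dependence as unresolved.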